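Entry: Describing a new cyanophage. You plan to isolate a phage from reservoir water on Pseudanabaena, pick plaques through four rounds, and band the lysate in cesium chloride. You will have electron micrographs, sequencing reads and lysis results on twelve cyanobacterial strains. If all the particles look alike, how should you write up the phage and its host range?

Sequencing reads can reveal two dissimilar genomes in a stock that repeated picking, banding and microscopy all pass as pure. This is known from one cyanophage stock, and its frequency and cause are unknown. Sequence nuclease-treated, purified particles from your assay stock, assemble all clean reads de novo, and count complete genomes. Map the reads back, looking for leftover viral reads and consistently mixed bases. If several genomes appear, test single-plaque lysates and uninfected host by genome-specific PCR. Report the host range as the stock's until one genome cleanly explains the viral reads.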